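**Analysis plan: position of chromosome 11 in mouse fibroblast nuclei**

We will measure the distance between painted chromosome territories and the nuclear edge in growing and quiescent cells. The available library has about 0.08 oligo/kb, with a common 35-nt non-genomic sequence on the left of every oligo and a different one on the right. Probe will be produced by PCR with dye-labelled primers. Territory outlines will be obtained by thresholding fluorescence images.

**Labelling decision.** All measurements will use probe co-hybridized with four dual-labelled secondary oligos. At this density, primer labels alone may leave parts of a territory below threshold and distort its outline.

The usual reasoning would assign one secondary to each of the two flanks. However, both strands of the PCR product bind chromosomal DNA, presenting the left flank, the right flank and the reverse complement of each. Maximum dyes per strand equal 1 + 2 × (flanks occupied), giving averages of one, three and five for zero, two and four secondaries. Using two would sacrifice a theoretical 40% of the signal. Complementary secondaries can anneal in the mixture, but this is not expected to outweigh the doubling of usable sites.

**Preparation.** Each flank sequence will be shortened by the 2 nt adjoining the genomic segment to accommodate the dye. The resulting 33-mers and their reverse complements will be purchased with the primer fluorophore at both ends and pooled as a 10 µM working solution. The library will be amplified with labelled 20-nt flank primers and column-purified. We will omit single-strand conversion, which offers no established gain in brightness.

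**Hybridization.** Each slide will receive 18–20 µL of standard formamide, SSC and dextran sulfate mixture containing about 1 µL of probe and 1 µL of pooled secondaries. The complete mixture will be denatured, applied to the denatured specimen and incubated overnight at 37°C. Routine washes will follow, with no further hybridization.

**Validation.** Evidence for the approach is limited, and its performance in mouse interphase nuclei cannot be assumed. Before comparing growth conditions, we will image preparations with zero, two and four secondaries at a fixed exposure. Background-subtracted intensity should increase in that order, although dye counts are only upper bounds. Amounts will be titrated against background, and coverage will be judged where oligos are sparsest.

**Interpretation.** Distances will describe the painted sequence only, since repetitive regions without oligos will remain invisible.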